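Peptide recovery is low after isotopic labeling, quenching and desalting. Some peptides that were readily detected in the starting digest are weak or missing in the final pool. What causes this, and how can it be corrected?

Desalting loss is likeliest. To locate it, compare equivalent amounts of digest, quenched reaction, flow-through and eluate by LC-MS, diverting salts to waste.

1. Peptides in the flow-through bound poorly. Dilute organic solvent below 3%, acidify to pH 2 to 3 with TFA and check cartridge capacity. Very hydrophilic peptides may need graphitic carbon.
2. Signal split across several masses suggests incomplete labeling or side reactions. Search with variable labels, then use fresh reagent in amine-free buffer at the recommended pH. Hydroxylamine reverses unwanted esters from NHS tags.
3. Missing hydrophobic peptides suggest adsorption or incomplete elution. Use low-bind tubes, elute with 70% acetonitrile and avoid complete drying.

Labeling also shifts charge and retention, so check other charge states first. If key peptides remain undetectable, measure them label-free.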